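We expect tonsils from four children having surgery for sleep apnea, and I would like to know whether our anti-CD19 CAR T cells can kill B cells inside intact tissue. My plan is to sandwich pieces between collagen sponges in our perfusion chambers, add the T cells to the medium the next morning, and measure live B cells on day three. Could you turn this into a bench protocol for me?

The sponge sandwich is the customary mount, but tonsil held that way sheds immune cells into the medium and loses viability over three days. You would be looking for B cell killing in tissue that was already losing its lymphocytes. The change that matters most is to replace the sponges with 0.5% agarose, which keeps more cells in the tissue and more of them alive.

1. Cut each tonsil into 3 mm cubes. Assign matched chambers from every donor to CAR T cells and to untransduced T cells.
2. Embed four cubes per chamber in 300 µL of 0.5% agarose at 40 °C, and wait for it to set.
3. Perfuse with 10 mL of medium containing IL-2 and IL-7. Alternately infuse and withdraw 3 mL at 1 mL/min, with five-second pauses.
4. At 24 hours, add one million CFSE-labeled CAR T cells to the medium of each test chamber. Give the controls the same number of untransduced cells.
5. Leave the agarose where it is. It looks like an obstacle, but CAR T cells get into embedded tonsil and reduce live B cells in about two days.
6. Harvest 48 hours after the addition. Section some pieces to confirm that labeled cells are inside the tissue.
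7. Dissociate the other pieces and compare live B cells with those in the same donor's untransduced control. This is your measure of killing, since sections establish only entry.

Expect CAR T cells to account for a few percent of tissue cells at most, and do not treat that low share as a failed run. This dosing recipe works, although it has not been compared with alternatives and the gel might reduce entry somewhat or change how the cells behave. Embed all four donors' tissue on arrival and keep it embedded until harvest.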